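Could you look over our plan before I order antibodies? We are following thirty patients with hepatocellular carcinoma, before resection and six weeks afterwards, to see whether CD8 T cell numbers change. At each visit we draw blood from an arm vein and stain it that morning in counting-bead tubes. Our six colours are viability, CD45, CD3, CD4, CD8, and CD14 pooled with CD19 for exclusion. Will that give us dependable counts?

Your panel is suitable, so go ahead and order it.

Pooling CD14 for exclusion causes trouble when the cells come from liver, liver tumours or ascites. There, some CD8 T cells carry CD14, seemingly gained from myeloid cells, and removing them lowers counts and cytokine responses. You are staining fresh peripheral blood, where such cells are rare, so there is no reason to give up another marker.

Use a lyse-no-wash protocol and pipette the blood volume accurately. Gate lymphocytes and singlets, then live CD45-positive events that are negative in the exclusion channel. Count the CD3-positive, CD8-positive, CD4-negative cells, and gate the beads separately from the ungated data.

Cells per microlitre equal (CD8 events ÷ bead events) × (beads per tube ÷ microlitres of blood). Keep collection times and instrument settings consistent, and analyse the two visits as paired measurements.

Should you later study the resected tissue, give CD14 a separate channel and check the positive fraction yourself, because reports of its frequency in liver are inconsistent.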